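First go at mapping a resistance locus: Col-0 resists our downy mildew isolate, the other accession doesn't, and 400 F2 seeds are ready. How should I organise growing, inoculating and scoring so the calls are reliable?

Score the F2 as seedlings in batches, save tissue and seed, and confirm the important calls in F3 families. First run a pilot with both parents, plus F1 if you have it, to check that every susceptible plant sporulates.

1. Bulk the isolate weekly on the susceptible parent or an eds1 line so you have fresh spores for each batch.
2. Stratify for three days at 4°C and sow about 100 F2 per batch in numbered cells. Scatter both parents through every tray, since humidity varies with position.
3. Grow for 10 to 14 days at 20 to 22°C in short days, well away from infected plants.
4. Shake sporulating leaves in cold water, adjust to about 50,000 spores/ml and promptly spray until the seedlings are evenly misted.
5. Seal under a wetted lid at 16 to 18°C with about 10 hours of light. Warmth and dry air are the usual causes of false resistant calls.
6. Score at day 7 under a dissecting microscope, and recheck negatives two or three days later. Record sporangiophores per cotyledon as none, 1 to 5, 6 to 15 or more, keeping intermediates separate. Trust a tray only if about 95% of its susceptible controls sporulate.
7. Remove the lids and move plants to drier, warmer conditions to recover, using an oomycete fungicide if needed. Take a leaf for DNA early, as heavily infected seedlings may die.
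8. Retest ambiguous plants and key recombinants using about 20 F3 seedlings each, which also distinguishes heterozygotes.

A ratio of three resistant to one susceptible suggests one dominant locus, while 15:1 suggests two. Map mainly with the susceptible plants, because sporulation is positive evidence and a clean plant may have escaped infection. Around 100 will give a good rough position by bulked sequencing or markers, and it is worth checking known RPP clusters first.

If the pilot kills the susceptible parent, self the F2 uninfected and score F3 families instead.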